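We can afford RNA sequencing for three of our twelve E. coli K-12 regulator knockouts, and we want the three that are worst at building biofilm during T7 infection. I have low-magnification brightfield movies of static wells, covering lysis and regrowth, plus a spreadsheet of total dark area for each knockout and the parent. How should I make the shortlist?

Rebuild that spreadsheet first, because it may hide your best candidates. Knockouts making little matrix can gather into large, matrix-independent clumps after lysis and so appear proficient.

Film a matrix-synthesis deletion strain with and without T7 under identical conditions. Such clumping is not established for every host, so check whether it occurs. If so, set an upper area limit that removes those clumps while sparing parental colonies, and rescore all wells by summed inverted intensity. Shortlist the lowest three, confirming with a matrix stain. Rely on staining if size cannot separate the objects.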